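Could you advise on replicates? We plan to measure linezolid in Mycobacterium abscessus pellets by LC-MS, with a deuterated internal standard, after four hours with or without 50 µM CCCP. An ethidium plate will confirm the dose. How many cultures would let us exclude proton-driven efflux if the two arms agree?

Instrument drift is the usual concern, but your internal standard covers that. My difficulty is that you check the inhibitor on one compound and draw conclusions about another. A control like that can pass while the real test stays blind, and replication only makes the misleading answer more precise.

In this species, a CCCP dose that raises ethidium can leave linezolid unchanged even though genetic evidence implicates an MmpL transporter, from a proton-driven family. Nobody knows why. No number of cultures would justify your exclusion.

Spend the replicates on candidate transporters instead. Deplete each by inducible CRISPR interference for 18–24 hours, alongside a non-targeting guide, then fix half of every culture in 4% paraformaldehyde for an hour. For each biological replicate, divide depleted by undepleted linezolid accumulation, separately for live and fixed cells. A ratio above one only in live cells suggests efflux, while a rise in both suggests a leaky envelope. Reserve cultures for complementation too, where active protein should lower accumulation and an inactive mutant should not.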